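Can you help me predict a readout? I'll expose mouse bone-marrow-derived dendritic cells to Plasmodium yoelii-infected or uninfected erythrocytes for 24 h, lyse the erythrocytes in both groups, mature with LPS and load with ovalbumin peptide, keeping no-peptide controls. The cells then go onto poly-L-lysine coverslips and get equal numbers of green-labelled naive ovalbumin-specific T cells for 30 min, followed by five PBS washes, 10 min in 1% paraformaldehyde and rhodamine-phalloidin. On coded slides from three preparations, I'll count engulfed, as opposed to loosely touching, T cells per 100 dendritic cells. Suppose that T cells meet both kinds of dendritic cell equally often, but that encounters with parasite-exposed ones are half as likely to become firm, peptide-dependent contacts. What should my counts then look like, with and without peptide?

Poly-L-lysine holds the dendritic cells on the glass, while T cells that recognise peptide tighten their LFA-1 grip and become wrapped in actin-rich membrane. Washing removes most casual contacts, fixation preserves the firm ones, and phalloidin outlines the embrace.

Could that handling create a difference itself? It would have to strip or disguise firm pairs selectively in one group. Both get the same lysis, washes and fixation, counting per 100 dendritic cells allows for cell loss, and coding keeps borderline calls from favouring either treatment. Losing weak contacts is what the assay is meant to do.

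With peptide, expect roughly half as many engulfed T cells on parasite-exposed dendritic cells. Without peptide, both counts should be low and similar. For illustration, if background were 3 per 100 and peptide-loaded controls gave 43, the parasite-exposed group would give about 23. Absolute counts will vary among your three preparations, but the peptide-dependent increment should be approximately halved in each.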